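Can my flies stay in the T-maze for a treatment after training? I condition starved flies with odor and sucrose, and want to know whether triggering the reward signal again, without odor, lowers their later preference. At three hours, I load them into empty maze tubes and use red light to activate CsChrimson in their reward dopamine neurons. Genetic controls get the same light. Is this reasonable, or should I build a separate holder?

The container matters when real sucrose is used to weaken an odor-sucrose memory. Sugar works in housing-type agar vials without added odor, even for flies trained in vials, but leaves memory intact in maze tubes or alongside a novel odor.

You are activating reward dopamine neurons directly, however, and memory loss produced that way does not have this context requirement. Go ahead in the maze. Handle the genetic controls in parallel, return everyone to sugar-free agar, and compare the usual performance indices, averaged over reciprocally trained sets. You don't need a new holder.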